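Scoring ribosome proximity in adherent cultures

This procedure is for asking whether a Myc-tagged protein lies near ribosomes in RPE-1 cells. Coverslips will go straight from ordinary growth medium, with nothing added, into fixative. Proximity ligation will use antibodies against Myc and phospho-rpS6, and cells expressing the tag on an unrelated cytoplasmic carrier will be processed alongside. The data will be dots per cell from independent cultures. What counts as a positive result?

The usual approach is to compare dots with a background control, and its flaw is that this control cannot reveal signal removed by a pretreatment. That matters when cells receive a translation inhibitor. For one RNA-binding protein in HeLa cells, emetine or cycloheximide at 200 µg/ml for one hour reduces the signal with phospho-rpS6, so treated samples need a drug-free reference. These coverslips go directly from growth medium into fixative. They are already drug-free, and the usual comparison is valid.

1. Grow the test and control cells to similar density and feed them on the same schedule. Phosphorylation of rpS6 responds to growth conditions, so the cultures should be matched.
2. Fix and permeabilize all coverslips together. Differences in handling can alter how well antibodies reach their targets.
3. Confirm that the test protein and the tagged control are expressed at comparable levels. A poorly expressed control would understate the background.
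4. Carry out antibody incubation, ligation and amplification with shared reagent mixes and equal times. This keeps detection efficiency similar across samples.
5. Choose fields using the nuclear stain, and image them with fixed settings. Choosing by the dot channel would favor bright cells.
6. Count dots per cell with one threshold for the whole experiment, and summarize each independent culture separately. Cells sharing a coverslip are not independent replicates.
7. Compare the test cultures with their matched controls. A reproducible excess supports proximity to phospho-rpS6, although it does not prove direct binding. Counts at background mean that the assay detected no proximity.

There is no reason to add a stabilizing step. This kind of signal can be detected without an inhibitor, and mild cycloheximide is not known to improve it. Run the procedure as written, and score the protein as positive if its counts consistently exceed the control's.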